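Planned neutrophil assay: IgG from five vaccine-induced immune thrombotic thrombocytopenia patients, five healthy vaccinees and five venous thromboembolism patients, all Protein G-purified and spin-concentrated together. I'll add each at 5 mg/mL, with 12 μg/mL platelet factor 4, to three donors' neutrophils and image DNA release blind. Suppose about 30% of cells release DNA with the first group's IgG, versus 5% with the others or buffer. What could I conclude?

My first thought is what purification does to IgG besides isolating it. Acid elution from Protein G and crowding against a spin membrane can both create aggregates, which cross-link Fc receptors regardless of antigen. At 5 mg/mL, even 1% would be 50 µg/mL, potentially enough to matter. But all fifteen preparations had the same handling, and the ten controls sit at buffer level. Aggregation would have to be much greater in the five patient samples specifically, which seems unlikely when the bulk of each is ordinary polyclonal IgG. The same comparison argues against endotoxin, elution buffer or membrane preservative as the trigger.

Next I wonder about platelet factor 4, which also binds and compacts extracellular DNA and sticks to cell surfaces. That could alter how the released DNA looks, but it is present across the comparison, and I can't see it manufacturing a sixfold difference. If patient antibodies cluster it into immune complexes, that is the expected biology.

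Finally, neutrophil preparations usually carry some platelets, which these antibodies can activate. They could contribute to the response, but that would affect the route by which the IgG works, leaving the difference between groups intact.

I would conclude that, in the presence of platelet factor 4, IgG from these patients induces neutrophil DNA release, consistent with extracellular trap formation, and that neither vaccination nor thrombosis alone confers this activity. To go further, I would omit platelet factor 4 to test dependence on it, block FcγRIIa, and stain for citrullinated histone H3. Claiming direct action on neutrophils would also need verified platelet depletion.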